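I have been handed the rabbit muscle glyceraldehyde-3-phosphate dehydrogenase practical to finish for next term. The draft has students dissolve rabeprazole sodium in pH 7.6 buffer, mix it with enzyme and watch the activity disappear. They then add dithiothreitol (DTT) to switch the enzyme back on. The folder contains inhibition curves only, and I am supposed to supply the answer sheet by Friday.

First I must see whether activity actually climbs after DTT. I'll add 5 mM at half inactivation and keep assaying beside a tube without reductant. A flat line would only mean that leftover drug was quenched.

The draft borrows the stomach's disulfide chemistry, yet includes no acid step. Unactivated drugs of this family can attach to cysteine in a way that survives reduction, probably as a thioether at benzimidazole carbon 2. That may not hold for this enzyme, so I'll also compare Ellman's thiol counts on desalted samples before and after DTT. If nothing returns, the promised switch must go.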